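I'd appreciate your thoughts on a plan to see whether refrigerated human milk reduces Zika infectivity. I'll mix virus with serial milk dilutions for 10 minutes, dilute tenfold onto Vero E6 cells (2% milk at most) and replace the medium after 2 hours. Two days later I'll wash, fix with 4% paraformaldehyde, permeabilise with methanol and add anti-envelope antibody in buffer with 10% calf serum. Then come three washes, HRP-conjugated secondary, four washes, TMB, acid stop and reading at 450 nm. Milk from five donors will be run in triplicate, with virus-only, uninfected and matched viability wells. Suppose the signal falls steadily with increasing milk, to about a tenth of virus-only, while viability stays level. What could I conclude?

You could conclude that refrigerated milk from these donors reduces Zika infectivity in Vero E6 cells in a dose-dependent way, cutting the infection signal by about 90% at the highest concentration without detectable toxicity.

The assay measures envelope protein accumulated in the cells over two days, so less signal from an equally healthy monolayer means less infection. Your level viability readings rule out the main alternative, that milk simply leaves fewer living cells to infect.

Because the readout is enzymatic, it is reasonable to ask whether residual milk proteins could suppress the colour. They would have to remain in the wells in amounts sufficient to block most antibody binding or peroxidase activity. Here the milk is at most 2% and is removed after two hours. The cells then spend two days in fresh medium before being washed, fixed, permeabilised and washed seven more times ahead of the TMB. Any remaining trace is negligible beside the 10% serum in your antibody buffer, and milk protein is itself a routine blocking agent in HRP assays. It cannot plausibly produce a tenfold fall.

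Subtract the uninfected background, express each well as a percentage of virus-only, and fit a curve for each donor. Report the milk concentration giving 50% inhibition, stating whether it refers to the ten-minute mixture or the final dilution on cells, and treat the five donors as your biological replicates.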